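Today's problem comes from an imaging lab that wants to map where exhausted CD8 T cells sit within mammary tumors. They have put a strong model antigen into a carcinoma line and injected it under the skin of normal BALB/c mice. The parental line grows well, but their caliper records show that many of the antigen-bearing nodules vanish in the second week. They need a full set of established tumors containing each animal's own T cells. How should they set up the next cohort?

Most of you would inject more cells. But that leaves the early CD8 response intact, and it can still reject the graft.

Instead, remove that response briefly. Inject 2.5–5 million cells subcutaneously and, that same day, give 200 µg of depleting anti-CD8 intraperitoneally. Do not dose again. Confirm depletion in blood within a few days, using a staining antibody that the depleting one does not block, and follow recovery weekly.

Have we thrown away the cells we wanted to image? Only temporarily. Tumors can now establish in every mouse, and by about three weeks CD8 cells return, infiltrate abundantly and display exhaustion markers, probably because the antigen outlasts the antibody. Harvest then, and test function with peptide-stimulated interferon gamma.

The evidence rests on one tumor model, so pilot your line against an isotype control. If you later add immunotherapy, treat undepleted mice too and stain tumor-specific cells for CD103. Interrupting the implantation response can prevent cures by radiation plus anti-CTLA4, although starting that combination three weeks after depletion remains untested.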